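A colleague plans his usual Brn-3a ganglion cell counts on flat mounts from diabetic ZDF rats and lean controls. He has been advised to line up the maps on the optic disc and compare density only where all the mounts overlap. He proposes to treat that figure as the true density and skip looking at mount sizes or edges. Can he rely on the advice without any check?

**Review:** He needs one check. The advice addresses a real effect, because rat retina has few ganglion cells near its margin, and mounts with less margin average higher. However, the overlap represents matching anatomy only if the retinas started out equally large, and it is not proven to be nearer the true density.

He should plot area by group and examine each ora serrata blind. If the smaller mounts have intact rims, he should use total counts or regions scaled to disc-to-ora distance. If rim is missing, he should compare the disc-aligned overlap and give whole-mount density too.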